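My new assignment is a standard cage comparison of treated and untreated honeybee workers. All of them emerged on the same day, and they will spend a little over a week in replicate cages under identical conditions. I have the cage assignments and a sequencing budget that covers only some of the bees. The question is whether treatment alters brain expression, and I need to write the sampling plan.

What else could separate these brains? Maturation could, since workers split into nurse-like and forager-like states by day 8, even in darkness. That difference can swamp a treatment, so matching birthdays won't protect me. My plan must put classification before sequencing. I'll oversample, weigh bodies and guts, score hypopharyngeal glands blind, and freeze abdomens unwashed. Their hydrocarbon profiles, compared with known nurses and foragers, will assign state, with glands and weights as support. Provided treatment hasn't changed the state frequencies, I'll sequence the same mix from each group and model state explicitly.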